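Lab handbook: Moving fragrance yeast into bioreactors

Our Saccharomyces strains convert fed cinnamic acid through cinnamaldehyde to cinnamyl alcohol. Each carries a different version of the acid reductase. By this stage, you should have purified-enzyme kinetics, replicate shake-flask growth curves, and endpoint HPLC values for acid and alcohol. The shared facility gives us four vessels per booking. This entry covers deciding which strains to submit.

1. Retain every strain with normal growth and roughly wild-type titer, allowing for replicate scatter. Flask flux can be too low to expose aldehyde overload, so finer ranking misleads.
2. Disregard unconverted acid when shortlisting. Excess activity can also cause it, because accumulating cinnamaldehyde injures yeast and can be reoxidized.
3. Express each retained enzyme's rate relative to wild type, using v = kcat × S/(Km + S) across plausible substrate levels. Check kcat/Km too, since intracellular S is uncertain.
4. **Reserve a vessel for the slowest retained strain.** It may win by keeping aldehyde formation within the cell's clearing capacity. Give the others to wild type, the flask leader and a strain in the biggest activity gap.
5. Record alcohol, acid, biomass and, where possible, aldehyde throughout. If lower activity improves growth and conversion, test for overload with a weaker promoter. Support for slow variants is limited, so this check matters.
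6. Confirm the winner in repeat runs and fed-batch before mutating further. Feeding can still cause stalls, which call for examining the downstream enzyme and its cofactor.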